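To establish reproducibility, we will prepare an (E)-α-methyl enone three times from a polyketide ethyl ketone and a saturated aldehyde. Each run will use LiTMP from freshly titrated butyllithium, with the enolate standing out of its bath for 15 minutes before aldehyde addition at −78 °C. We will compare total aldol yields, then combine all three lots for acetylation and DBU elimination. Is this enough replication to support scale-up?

Variable base strength is the customary objection, and fresh titration answers it.

My concern is that the replicates are scored on the total amount of a mixture and merged before its composition has any visible consequence. Batches can agree in amount while differing in isomer content, and a later reaction may preserve those differences.

Fifteen minutes out of the bath will bring each enolate to a temperature that depends on its volume, its flask and the room. That probably affects which aldol diastereomers form. Three matching yields could thus conceal three different eventual E/Z ratios, and you would declare the method reproducible with only their average in hand.

Enolization temperature can control the final alkene geometry in this sequence. Expect about 3:1 E/Z once it exceeds −30 °C, with no assurance that elimination will put things right. Replace the timed standing period with 30 minutes at −78 °C and 20 minutes at −50 °C, logging the internal temperature, and then recool. Keep all three lots separate through the DBU step, and report each crude E/Z ratio beside its highest enolate temperature. If a run passes −30 °C, repeat it colder or schedule a separation of roughly 25% Z.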